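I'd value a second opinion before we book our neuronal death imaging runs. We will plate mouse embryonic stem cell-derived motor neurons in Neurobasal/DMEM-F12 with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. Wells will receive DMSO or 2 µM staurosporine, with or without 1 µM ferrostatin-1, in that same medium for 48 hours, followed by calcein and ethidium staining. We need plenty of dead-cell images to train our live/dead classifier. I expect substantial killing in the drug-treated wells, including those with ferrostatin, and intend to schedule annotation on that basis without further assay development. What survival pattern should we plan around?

Staurosporine commonly triggers neuronal apoptosis at tenths of a micromolar within about a day. A 2 µM exposure for 48 hours leaves a wide margin, so neither binding to albumin in B27 nor survival signalling from GDNF is likely to prevent substantial killing.

Could ferrostatin nevertheless rescue the cells? Omitting antioxidants from B27 can make neurons more vulnerable to lipid peroxidation, and 1 µM ferrostatin is ample to suppress that route. It does not block mitochondrial apoptosis or caspases, however, so removing any ferroptotic component should leave the main cause of death operating. The β-mercaptoethanol is in fiftyfold excess over the drug, but staurosporine is not a thiol-reactive compound that it would quench. Its relevant effect is to improve cysteine supply and support glutathione, which, together with GDNF, makes wholesale death of the vehicle controls less likely.

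For annotation, the timing matters more than the possibility of rescue. Early apoptotic cells can retain calcein and exclude ethidium, but by 48 hours many should have lost membrane integrity. Some will fragment or detach. Even so, if a well began with ten thousand neurons and only a fifth remained as recognisable corpses, it would provide two thousand dead examples. Adding the dyes with minimal washing should help retain them.

The pattern to plan around, with fairly high confidence, is mostly live cells in DMSO, similar or somewhat better survival with ferrostatin alone, and extensive death in both staurosporine groups with little or no rescue. Book the imaging and annotation without further assay development.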